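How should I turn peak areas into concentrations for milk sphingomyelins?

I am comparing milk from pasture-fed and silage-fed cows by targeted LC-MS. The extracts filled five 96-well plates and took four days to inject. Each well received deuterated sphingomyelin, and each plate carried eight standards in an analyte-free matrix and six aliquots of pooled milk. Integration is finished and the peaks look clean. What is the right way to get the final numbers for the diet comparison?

Best answer: Quantify each injection against the acceptable standard series closest to it in time. The analyte/internal-standard area ratio can drift over days, particularly for sphingolipids, even when the labelled analogue co-elutes. If the slope climbs 15% and you keep using the first curve, late milks read about 15% high. Merging all five series leaves that trend in place.

Fit each series separately as R = a + bC, weighted 1/C, where R is the area ratio and C is concentration. For exploratory work, accept curves with r² above 0.99 and at least six standards within 25% of nominal. Then calculate C = (R − a)/b for samples and pooled aliquots alike.

Plot the slopes and pooled-milk results against injection time, and compare the pool's coefficient of variation (CV) using one curve and using the nearest curves. You want a CV within 25%, with no trend or steps. I cannot say whether milk extracts will drift on your instrument, but those plots will show you. Merge the curves only if both plots are flat.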